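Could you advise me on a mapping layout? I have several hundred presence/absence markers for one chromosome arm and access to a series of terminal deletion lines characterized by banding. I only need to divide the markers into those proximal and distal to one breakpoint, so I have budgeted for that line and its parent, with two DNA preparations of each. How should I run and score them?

Spend the duplicate budget on additional lines. A broken chromosome sometimes carries a reattached distal piece too small to see, as in wheat 4AL-13. Markers on that piece would look proximal in every preparation you made.

First confirm the arm with euploid, nullisomic and telosomic controls. Then genotype your chosen line with two or more independent lines that keep more of the arm, including the one with the next breakpoint outward. Score as follows.

- A marker present in your line and all the less deleted lines is proximal.
- A marker absent from your line is distal, provided the remaining series is consistent.
- A marker present in your line but missing from less deleted ones may sit on a retained fragment. Position it from the other lines. Retest lone cases, and give a group sharing this pattern its own bin.

With so many markers, you can read each line's content directly. Sort the lines so that each, as nearly as possible, contains everything in the previous one, even if this contradicts the published fraction lengths. Finally, compare your placements with an assembly or independent map.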